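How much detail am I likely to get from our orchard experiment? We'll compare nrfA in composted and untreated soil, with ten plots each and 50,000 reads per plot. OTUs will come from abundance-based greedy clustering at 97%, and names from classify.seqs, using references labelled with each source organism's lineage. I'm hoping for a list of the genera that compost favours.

People tend to fret about depth, but 50,000 reads should be ample for the common groups. Your limit is more likely to be asking a gene to reveal a pedigree that it doesn't share. If its best matches are strewn across unrelated organisms, the bootstrap votes probably are too, and only the broadest name survives.

With nrfA, many responding OTUs may read simply "Bacteria", probably in part because its clades can cross phyla. Greedy clustering can make names coarser still and obscure the compost effect, leaving a misleadingly short list.

Sort the reference copies into published clades on a protein tree, and write the clade into every rank, from `CladeX_Bacteria` to `CladeX_Genus`. Cluster with OptiClust at 97%, and classify at a starting cutoff of 50, which is permissive and should be checked with held-out references. You should get more informative labels, though not always genera, so list each responder by its clade and deepest supported taxon.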